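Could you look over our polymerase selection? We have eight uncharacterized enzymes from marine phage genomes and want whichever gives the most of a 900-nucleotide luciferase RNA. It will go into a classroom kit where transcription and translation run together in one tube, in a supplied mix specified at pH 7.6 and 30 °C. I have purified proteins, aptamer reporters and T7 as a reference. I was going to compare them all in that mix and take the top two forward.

Most people would start with a side-by-side screen in the one mix, and here that is the right choice.

A single pH becomes misleading when you want each enzyme's best achievable yield and are free to change its buffer. Some phage polymerases peak near 6.5 and look severalfold weaker under T7 conditions, although nobody knows how widespread that is. Your enzyme must work alongside translation at pH 7.6. Extra activity at 6.5 would never reach your kit, so rank at 7.6.

1. Give each polymerase a promoter built from the consensus upstream of several genes in its own genome. Keep the transcribed reporter the same across templates.

2. Assemble the supplied mix with its NTPs and magnesium, and confirm that it reads 7.6 at 30 °C.

3. Run all eight and T7 in triplicate, with equal enzyme concentrations, equal template concentrations and the incubation time the class will use. Include blanks without added polymerase.

4. Dilute samples equally into a common neutral dye buffer and read them within the instrument's linear range. Calculate each score as (candidate minus blank) divided by (T7 minus blank).

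5. Take the top two, plus any close runner-up, and transcribe the real 900-nucleotide template. Purify the RNA and assess it by denaturing electrophoresis, using the blank to account for RNA already in the translation mix. Usable yield is the transcript's total mass multiplied by its full-length fraction. This check matters because a bright short reporter does not guarantee complete longer products.

6. Run the finalists in the complete kit and confirm that they give enough luciferase signal within a lesson.

You can set aside the poor performers for this project without a pH titration. Record the result as a ranking at pH 7.6 and 30 °C, which is exactly what your decision needs.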